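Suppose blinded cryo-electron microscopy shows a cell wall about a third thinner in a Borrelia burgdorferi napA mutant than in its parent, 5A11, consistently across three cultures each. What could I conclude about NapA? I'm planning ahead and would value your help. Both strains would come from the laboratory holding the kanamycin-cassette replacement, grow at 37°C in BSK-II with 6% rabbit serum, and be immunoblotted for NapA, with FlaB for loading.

Your strains share a source, medium and temperature, so the main remaining difference is the mutant's history. It went through transformation and cloning, and any unrelated change would be present in all three cultures. Borrelia readily loses plasmids, and a cassette can affect neighbouring genes, neither of which your immunoblot would detect.

To explain your result, though, such a change would have to remove a third of the wall's apparent thickness. The core peptidoglycan machinery is chromosomal, while the readily lost plasmids mostly matter in ticks and mammals. A chance mutation or a neighbouring-gene effect with that particular consequence is possible, but less likely than an effect of the protein you deliberately removed. Comparing against the actual parent from the same laboratory also limits divergence.

I'd also ask whether imaging errors cancel. The wall is only a few nanometres thick, so defocus and ice thickness affect its apparent width, and blinding doesn't correct for that. However, they would have to differ substantially by strain, in the same direction across all three cultures. With comparable imaging conditions that is unlikely, and shared blurring would tend to shrink the proportional difference.

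Provided the blot shows NapA in the parent and none in the mutant, you could reasonably conclude that the mutant has a thinner wall and that NapA most likely contributes to normal wall architecture under these conditions. You couldn't yet say that NapA binds peptidoglycan, acts directly, or changes peptidoglycan mass by a third, since the visible layer also reflects packing and associated protein. A plasmid profile is a cheap supporting check, and restoring thickness by complementation would turn the likely attribution into a firm one.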